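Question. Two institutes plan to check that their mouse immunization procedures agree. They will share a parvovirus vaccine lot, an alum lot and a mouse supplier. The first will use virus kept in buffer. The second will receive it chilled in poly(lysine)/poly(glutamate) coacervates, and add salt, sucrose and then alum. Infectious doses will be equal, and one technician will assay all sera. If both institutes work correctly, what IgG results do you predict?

Model answer. The doses are matched by one property and judged by another, and only one preparation contains a transport medium. Matching of that sort can fail when an additive spares the property used for calibration but impairs the one finally measured.

Infectivity shows that capsids can enter cells and replicate. It doesn't show that their main epitopes are exposed or that they adsorb to alum. Residual polypeptides may compromise either, and the salt and sugar may contribute, though no mechanism is established. A formulation effect could thus be mistaken for poor technique at the receiving site.

The second institute should obtain lower IgG, by an amount that can't be stated in advance. Parvovirus recovered from these coacervates is less immunogenic with alum even without heating or loss of infectivity, so the polymers count as probable interference and shouldn't be credited as adjuvant. To compare procedures, both sites should inject the same never-encapsulated preparation. To measure the cost of the shipping method, one site should test both preparations side by side at equal antigen and alum doses.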